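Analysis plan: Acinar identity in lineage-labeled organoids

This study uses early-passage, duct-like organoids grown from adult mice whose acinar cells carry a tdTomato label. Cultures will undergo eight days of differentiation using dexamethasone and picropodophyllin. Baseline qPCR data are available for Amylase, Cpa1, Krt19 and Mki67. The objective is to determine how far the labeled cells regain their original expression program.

The primary arm will receive 10 µM dexamethasone and 0.2 µM picropodophyllin during days 0–4 only, followed by complete replacement with base lacking both, because these early triggers inhibit later maturation. Comparators will receive uninterrupted treatment or base alone.

Day 8 Amylase and Cpa1 will be the endpoints. Reduced Krt19 and Mki67 will not count as success, since uninterrupted treatment also lowers them. As prior evidence is sparse, we will estimate the withdrawal benefit per mouse as 2^(ΔCt uninterrupted − ΔCt primary), where ΔCt is target minus reference Ct.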